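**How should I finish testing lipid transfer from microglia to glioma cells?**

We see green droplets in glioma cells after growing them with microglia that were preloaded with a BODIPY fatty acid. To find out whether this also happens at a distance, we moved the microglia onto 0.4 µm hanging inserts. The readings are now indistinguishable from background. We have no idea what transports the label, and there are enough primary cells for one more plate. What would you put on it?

**Accepted answer**

Give some glioma cells fresh microglial conditioned medium that has never been through a filter. Inserts can withhold bulky vesicles and shed lipid droplets, so your flat readings may conceal transfer that needs no contact.

Let washed, labeled microglia condition dye-free medium for a day. Pellet cells gently (300 × g, five minutes), keep the liquid with any surface lipid, and verify that no donors came along. Use about 500 µL per well in a 24-well format. Fill the remaining wells with inserts at matching cell ratios, mixed cultures, last-wash controls, and a 0.4 µm filtrate of the same medium. Look for intracellular label by confocal microscopy after 6 and 24 hours.

If the untreated conditioned medium delivers label and the wash does not, the cells need not touch. Disagreement with the inserts is then a clue to the carrier. Using background-corrected values, 1 − (filtrate signal / unfiltered signal) estimates how much filtration removes. Blaming size is still tentative, so check whether albumin-bound dye sticks to the filter, and image isolated particles before claiming a mechanism.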